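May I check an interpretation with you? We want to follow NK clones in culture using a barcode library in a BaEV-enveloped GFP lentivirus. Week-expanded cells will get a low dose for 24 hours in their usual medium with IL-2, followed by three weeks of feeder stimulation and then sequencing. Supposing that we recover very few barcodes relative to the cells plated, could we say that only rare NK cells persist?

Your count comes after two filters, acquiring a label and surviving, and the first operates in a liquid picked simply because the cells live in it. Wherever labelling conditions are poor, individuals that were never marked look just like individuals that were lost.

Ordinary medium, at about 0.8 centipoise (cP), is a poor setting for this labelling, even though NK cells have abundant BaEV receptors. It may allow too little time in contact with them, though nobody has established that. Many durable clones would go unmarked, and you would underestimate persistence. You need to divide by the number actually labelled, and to label enough for that ratio to be useful.

To get more founders from your library, bring the transduction mixture to 3 cP with methylcellulose. Expect roughly five- to eightfold more transduction, with no detectable loss of viability or expansion. Calibrate your polymer at 37°C and count all added liquids, because the benefit declines on either side of the optimum. Skip commercial enhancers, which achieve less and give nothing extra. Wash at 24 hours. Since you want one barcode per cell, titrate the vector downward in the thickened medium, and use the day-nine positive fraction from that pilot to estimate your starting number of labelled cells.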